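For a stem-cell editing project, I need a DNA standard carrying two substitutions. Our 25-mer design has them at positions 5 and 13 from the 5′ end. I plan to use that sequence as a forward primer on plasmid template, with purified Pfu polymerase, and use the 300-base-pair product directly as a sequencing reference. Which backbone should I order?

Best answer: A change near an oligo's end is vulnerable wherever something can cut it away from the remainder. Inside mismatch-repair-deficient stem cells, an endonuclease apparently does just that to position 5, which is why editing oligos benefit from phosphorothioates on the next three linkages.

That loss requires the cell's machinery, and your primer will never meet it. Purified Pfu proofreads from the 3′ end, where you have twelve matched bases, and it has no 5′ nuclease activity. Both substitutions will become part of the product.

Order ordinary phosphodiester DNA. Choose an annealing temperature that allows for the two mismatches, amplify, and purify the band as usual.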